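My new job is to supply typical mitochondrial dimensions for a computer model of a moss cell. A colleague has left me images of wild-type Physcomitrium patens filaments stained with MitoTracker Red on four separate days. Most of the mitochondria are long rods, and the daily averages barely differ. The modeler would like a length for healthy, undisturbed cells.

Those four days could all share one error. This dye can make Arabidopsis mitochondria look larger and longer than protein markers do. The evidence is thin and may not extend to moss, so I must check.

I will take the model's length from unstained moss stably expressing a mitochondrial fluorescent protein. To test the dye, I will compare stained and solvent-only cultures of that line, handled identically and both measured in the protein's channel. Until then, I can offer only lengths of stained mitochondria, which may overestimate native length.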